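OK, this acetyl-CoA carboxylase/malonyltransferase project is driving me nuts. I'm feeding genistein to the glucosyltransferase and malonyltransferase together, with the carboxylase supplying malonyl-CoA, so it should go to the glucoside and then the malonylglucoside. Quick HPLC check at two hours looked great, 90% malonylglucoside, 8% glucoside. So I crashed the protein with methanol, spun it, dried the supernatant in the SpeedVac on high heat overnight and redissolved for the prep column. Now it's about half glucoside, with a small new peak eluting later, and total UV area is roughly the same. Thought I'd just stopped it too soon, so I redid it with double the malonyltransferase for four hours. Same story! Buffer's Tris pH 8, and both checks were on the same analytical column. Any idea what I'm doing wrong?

Your enzymes are fine, and the hot overnight drying is almost certainly the culprit. Heat and concentrated Tris at pH 8 cleave the malonyl ester, giving back the glucoside. Heat also decarboxylates it to acetylgenistin, probably your later peak. All three share a chromophore, so total UV area barely changes.

1. Go back to the original two-hour reaction, chill it, and bring it to about pH 4 with formic or acetic acid.
2. Skip the methanol, spin cold, and load onto a conditioned C18 cartridge. Check the pellet for precipitated product before discarding it.
3. Wash out the Tris with 0.1% acetic acid and elute with a little 60% acetonitrile.
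4. Dilute to your starting mobile phase and run the prep column with 0.1% acetic acid. If the volume is small, you can skip the cartridge and inject the filtered supernatant.
5. Strip the acetonitrile briefly below 30 °C, lyophilize, and store dry at −20 °C or colder. Make solutions fresh, since the malonyl group can also migrate.

Before committing the batch, compare one aliquot worked up this way with one dried hot. Only the hot one should lose much product, and LC–MS should show the new peak at m/z 475 in positive mode, versus 519 for the malonylglucoside.

Save the glucoside from both failed batches, because you can simply malonylate it again.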